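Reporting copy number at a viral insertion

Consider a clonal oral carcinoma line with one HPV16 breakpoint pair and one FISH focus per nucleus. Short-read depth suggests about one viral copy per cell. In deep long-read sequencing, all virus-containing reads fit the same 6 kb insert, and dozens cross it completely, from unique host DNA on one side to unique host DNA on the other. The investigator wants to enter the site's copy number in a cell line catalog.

The customary approach credits all viral DNA to the mapped site, which can fail in multicopy lines because an unnoticed virus-only array may accompany a virus-host array. In those lines, fiber-FISH and a single-cutter Southern blot should apportion the copies first.

That flaw does not apply here. Individual molecules show the entire insert, it explains the measured depth, and no viral reads are left over. This is a confirmed single-copy integrant, so there is nothing to apportion. Enter one partial viral copy at the mapped site, citing the spanning reads.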